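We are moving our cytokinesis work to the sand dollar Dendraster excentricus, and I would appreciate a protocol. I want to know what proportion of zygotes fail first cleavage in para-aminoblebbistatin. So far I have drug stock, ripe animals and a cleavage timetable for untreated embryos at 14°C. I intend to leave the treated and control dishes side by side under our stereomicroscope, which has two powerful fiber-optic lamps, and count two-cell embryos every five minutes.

Keep the treated culture in the dark, and make your counts on samples that you then throw away. The drug is called photostable, yet in purple sea urchins 5–7 minutes of intense white fiber-optic light can restart cleavage without any washout. A dish left under your lamps could make sensitive embryos appear resistant.

1. Add stock to calcium-free seawater while vortexing rapidly, to give 100 µM. Avoid starting at 50 µM, which permits substantial furrowing in urchins. Prepare a matching solvent control.
2. Transfer the fertilized eggs well before cleavage. The lead time for purple urchins at 10–15°C is about 60 minutes, so shorten it if your timetable is faster.
3. Wrap the treated dish in foil and hold it at 14°C, away from the microscope.
4. Watch the solvent control to follow development.
5. At each time point, withdraw 200–300 µL of treated culture, inspect it briefly at low magnification with dim transmitted light, and discard it.
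6. Record furrows and completed divisions separately. Elongation, a flattened equator or a shallow indentation can occur during a successful block. Nuclear cycles continue, so expect two nuclei eventually.
7. For the final count, fix unexposed embryos under dim light after the controls have finished cleaving, allowing about half an hour for stragglers. Divide the number of undivided zygotes by the total scored.

The evidence for release by light is qualitative and limited to one urchin species, so check it in your animals. Once controls have divided, photograph a few small treated samples and expose them to your lamps for different times, including 5–7 minutes at full power. Compare them with covered siblings at the same temperature, using a thermometer because lamp heat may contribute. Prompt furrowing confined to the lit samples indicates release. Keep routine viewing well below the shortest exposure that causes it.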